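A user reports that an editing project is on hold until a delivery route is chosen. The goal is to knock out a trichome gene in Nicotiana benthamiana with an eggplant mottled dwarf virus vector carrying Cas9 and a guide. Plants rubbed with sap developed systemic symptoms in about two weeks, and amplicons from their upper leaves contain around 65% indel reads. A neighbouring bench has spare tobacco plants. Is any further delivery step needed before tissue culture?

No further delivery step is needed, so continue with direct sap inoculation.

Delivery becomes a problem when the plant to be edited resists mechanical infection, as tobacco does with this vector. The remedy then is to use tobacco as a rootstock and inoculate a healed N. benthamiana scion, which edits the tobacco considerably better than the reverse arrangement. Here the plant to be edited is N. benthamiana itself, and rubbing has already produced systemic infection and strong editing. A graft would add handling and healing time with no barrier to overcome.

Keep the plants under insect-proof containment and collect young, symptomatic upper leaves. Favour those with the highest ratio of indel reads to total reads. Sterilize them, cut discs, and regenerate shoots without selection by your usual procedure. As with any such culture, raise spare shoots and genotype each one, because a leaf measurement does not establish the genotype of a regenerant. Check every target copy and test separately for virus by RT-PCR. Finally, self the edited plants and confirm that their seedlings carry the edit and lack the virus.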